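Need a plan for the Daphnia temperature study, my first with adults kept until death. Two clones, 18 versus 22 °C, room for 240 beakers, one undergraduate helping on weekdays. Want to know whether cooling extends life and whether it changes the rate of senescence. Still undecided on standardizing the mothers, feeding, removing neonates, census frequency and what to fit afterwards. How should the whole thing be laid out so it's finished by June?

I'd keep one female per beaker, with 60 in each clone and temperature combination. Assuming D. magna, allow five to six months for the last deaths at 18 °C, so start the mothers in October and the experiment by early December.

1. Raise two generations at 20 °C under identical food and density to reduce maternal effects. Take female neonates under 24 hours old from clutches three to five, using at least 15 mothers per clone, and split each clutch between temperatures.
2. Use 50 to 100 mL of ADaM or COMBO with 16 hours of light. Have at least two incubators or baths per temperature if possible, since otherwise chamber and temperature are confounded. With only one each, swap their settings and animals periodically. Log temperatures and rotate trays.
3. Feed Scenedesmus or Chlorella at about 0.1 to 0.2 mg carbon per animal daily, with the same larger Friday ration for everyone. Measure the algal concentration, because food itself changes lifespan.
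4. Transfer adults on Monday, Wednesday and Friday into medium already at their temperature, discarding neonates before they take much food. Allow three to four hours each time, and count offspring in only a subset if time is tight.
5. Check survival every weekday, confirming death by absent heartbeat. Record the dates last seen alive and found dead, so weekends become known intervals. Censor accidents and anything alive in mid-May, and arrange holiday cover now.
6. Plot Kaplan-Meier curves and estimate life extension with an accelerated failure time model containing temperature, clone and their interaction. Then fit interval-censored Gompertz models in R's flexsurv, testing whether temperature changes the slope as well as the intercept. Report both with intervals, because the estimates compensate for each other and extra early deaths can mimic slower senescence.

Sixty per group should reveal a 20% lifespan difference, but only large slope changes, roughly 30% even with the clones pooled. Even a significant slope change describes only this cohort until repeated. If senescence rate is the priority, use one clone at 120 per temperature, split into two cohorts started a couple of weeks apart from separate mothers. Fit each separately as a first check that the slope effect recurs in direction and size. Finally, replot survival against age divided by each group's median. If the curves overlap, cooling has simply stretched the same life course.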